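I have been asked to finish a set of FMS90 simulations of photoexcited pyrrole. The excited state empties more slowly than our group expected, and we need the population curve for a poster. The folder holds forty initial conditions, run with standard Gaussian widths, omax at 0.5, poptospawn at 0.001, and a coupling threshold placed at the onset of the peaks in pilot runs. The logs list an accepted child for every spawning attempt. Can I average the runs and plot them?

Slow decay makes me think of omax, because FMS90 uses it both as the minimum parent-child overlap at the spawning point and as the maximum overlap between the back-propagated child and existing functions. Near 0.9 or 0.1, one of those tests discards useful children and can delay transfer. My runs used 0.5, inside the recommended 0.4 to 0.6, and every attempt produced a child. Neither test discarded anything, so overlap rejection cannot explain the slowness. I will leave the setting alone, average the populations, and plot the curve as usual.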